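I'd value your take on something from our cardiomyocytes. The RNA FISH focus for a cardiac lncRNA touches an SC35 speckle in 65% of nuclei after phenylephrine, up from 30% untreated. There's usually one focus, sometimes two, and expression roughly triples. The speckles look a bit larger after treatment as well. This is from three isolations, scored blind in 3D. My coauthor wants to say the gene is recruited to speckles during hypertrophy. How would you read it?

I'd read it as a real increase in contact between the RNA focus and speckles, but not yet as recruitment of the gene. Even a single compact focus can be RNA accumulating away from its gene, so the RNA could be collecting at speckles while the locus stays put. Tripled expression also probably makes the focus bigger, and a bigger focus among bigger speckles will touch more often without anything moving.

You can test the size effect with your existing stacks. Measure from the centre of each focus to the nearest speckle edge, then compare with random positions in the same nucleus, excluding nucleoli. Also compare foci of similar brightness across conditions, treating each isolation as one replicate. If treated foci are closer than chance by a larger margin than untreated ones, size is unlikely to explain it.

To make the claim about the gene, do RNA and DNA FISH in the same nuclei with speckle staining, which also captures the silent alleles you currently miss. Check in both conditions whether the focus adjoins an allele, and measure speckle distance from the DNA signal. Include a locus that doesn't respond to phenylephrine, and consider confirming with SON as the speckle marker. A shift specific to your locus would support recruitment, although speckles can also form near active genes. An early time course would help show whether contact precedes induction.

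For now, I'd write, "The lncRNA focus contacted SC35 speckles more often after phenylephrine (65% versus 30%), alongside increased expression and apparent speckle enlargement. The position of the gene was not determined."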